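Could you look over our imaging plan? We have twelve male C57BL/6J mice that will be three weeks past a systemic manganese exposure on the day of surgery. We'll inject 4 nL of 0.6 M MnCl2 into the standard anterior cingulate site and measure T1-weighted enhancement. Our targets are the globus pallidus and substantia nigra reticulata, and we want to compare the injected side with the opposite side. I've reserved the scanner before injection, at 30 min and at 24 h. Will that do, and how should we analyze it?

Yes, those bookings will do. A lone delayed scan at 24 h causes trouble when a target enhances early and then fades, as the thalamic reticular nucleus and locus coeruleus do after this injection. Those targets need a 6 h scan too, as does any region whose timing is unknown.

You are measuring only the globus pallidus and substantia nigra reticulata. Both give more signal at 24 h than at 6 h, and your strain, sex, dose, site and prior exposure match the conditions in which that is known. An extra session would cost each mouse another anesthetic to record a weaker signal.

Here is how I would run it.

1. Acquire the pre-injection image, using the sequence and settings you will keep throughout.
2. Inject as planned and scan at 30 min. Use this image to confirm the placement of the injection and to supply the reference value for each target.
3. Scan at 24 h, keeping the interval after injection consistent from mouse to mouse.
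4. Align all the images and normalize their intensity. Place a cube 0.3 mm wide in each of the two nuclei on each side, choosing positions from anatomy so that bright spots don't steer you.
5. Average the intensity in each cube, and divide the 24 h mean by the 30 min mean for the same cube. That gives you four ratios per mouse.
6. For each nucleus, compare the injected side with the opposite side as paired measurements within animals. If you also want enhanced volume, report it separately from intensity.

Describe the results as enhancement at 24 h, since that needn't be the moment of peak signal. For the side-to-side comparison you want, the usual timing suits both nuclei. Go ahead with 24 h as your only delayed scan.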